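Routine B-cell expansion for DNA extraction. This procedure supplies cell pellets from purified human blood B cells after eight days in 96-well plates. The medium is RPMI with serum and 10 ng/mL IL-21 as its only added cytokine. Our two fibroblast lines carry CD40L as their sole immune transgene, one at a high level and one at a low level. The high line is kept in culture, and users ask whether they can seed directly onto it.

Yes, use the high line as usual. Strong CD40L expression becomes a survival problem when IL-4 is also present, whether added to the medium or secreted by engineered feeders. This procedure has neither source, so there is no reason to thaw the low line.

1. Plate healthy feeders at the established density. Their number can affect yield separately from their expression level.
2. Add 1,000 B cells per well and record the input, so that expansion can be calculated later.
3. Maintain IL-21 at 10 ng/mL through medium changes. Higher doses or added BAFF offer little over eight days.
4. On day 8, measure viability and count live B cells, excluding fibroblasts because they would inflate the total.
5. Divide the live count by the input and pool enough wells for extraction. Good cultures can approach a hundredfold expansion, but use the actual count because donors vary.
6. Separate the B cells from the feeders before pelleting, to limit fibroblast DNA in the sample.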